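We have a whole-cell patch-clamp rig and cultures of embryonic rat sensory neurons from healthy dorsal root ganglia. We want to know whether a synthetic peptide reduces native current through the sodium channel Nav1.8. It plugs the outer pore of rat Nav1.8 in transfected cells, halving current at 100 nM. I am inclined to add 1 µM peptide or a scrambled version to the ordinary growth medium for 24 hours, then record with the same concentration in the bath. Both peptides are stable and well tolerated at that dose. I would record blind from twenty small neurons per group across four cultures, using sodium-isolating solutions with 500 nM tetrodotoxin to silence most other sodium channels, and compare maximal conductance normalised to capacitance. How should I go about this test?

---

How large an effect should there be? If 100 nM halves the current by simple pore occupancy, 1 µM should block about ten elevenths of it, or 91%. Plugging a pore needs no injury signal or disease state, so healthy neurons are suitable, and keeping peptide in the bath prevents washout during recording.

Could a day of exposure do something besides block? Neurons can adjust channel numbers when their activity falls, and nerve growth factor, if present in the medium, also promotes Nav1.8 expression. But both groups share the medium, and any new channels would meet the same peptide. With only one channel in eleven conducting, expression would have to rise elevenfold to hide the effect. Even a doubling would leave Nav1.8 current about 82% lower, so compensation is unlikely to change the answer.

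Tetrodotoxin also binds the outer pore, so might it compete with the peptide? Half-block of Nav1.8 takes roughly 50 µM or more, meaning that 500 nM occupies about 1% of these channels at most. That is negligible.

What about the currents that tetrodotoxin spares? Embryonic sensory neurons can carry Nav1.5 and Nav1.9, which could dilute the effect. However, both activate at more negative voltages than the slow Nav1.8 current, so they are recognisable in the voltage series needed to obtain maximal conductance. Even if they supplied a third of the total, I would expect a fall of about 60%. Assuming a cell-to-cell standard deviation of half the control mean, twenty neurons per group gives a standard error for the difference of about 16% of that mean. The expected fall is nearly four times as large, and recording both groups across four cultures guards against one unusual preparation.

I am fairly confident that this design will detect a reduction if the peptide blocks native channels as it does transfected ones. Run the blinded comparison as you propose, with the 24-hour treatment and the same concentration in the bath.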